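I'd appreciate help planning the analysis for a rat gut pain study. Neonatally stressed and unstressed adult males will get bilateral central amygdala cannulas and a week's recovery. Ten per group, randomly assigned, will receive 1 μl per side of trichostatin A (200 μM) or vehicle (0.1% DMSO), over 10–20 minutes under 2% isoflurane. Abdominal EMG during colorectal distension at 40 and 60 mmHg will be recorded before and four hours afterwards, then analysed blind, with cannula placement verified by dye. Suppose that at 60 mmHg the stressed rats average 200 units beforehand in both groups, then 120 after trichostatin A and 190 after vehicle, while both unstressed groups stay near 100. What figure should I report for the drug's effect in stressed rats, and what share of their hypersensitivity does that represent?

The treated rats fall by 80 units, but that includes anything caused by isoflurane, infusion, solvent or repeated distension. Your vehicle rats experience all of these and fall by only 10. For the subtraction to mislead, those effects would have to differ substantially between the groups. With random assignment, equal baselines, matched infusions and four hours to recover, that is unlikely. The steady unstressed groups also argue against general motor suppression.

The match I would check is the solvent. Reaching 200 μM in 0.1% DMSO requires a 200 mM stock, so confirm that the drug dissolved and both infusates have the same final DMSO. Nothing in your results suggests a mismatch, and a small one would hardly explain so large a fall confined to stressed rats.

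I would report a vehicle-adjusted reduction of 70 units at 60 mmHg, calculated as (200 − 120) − (200 − 190), with its confidence interval from the treatment-by-time comparison. The initial hypersensitivity is 200 − 100, or 100 units, so the drug reverses about 70% of it. Using the excess remaining in vehicle rats at four hours gives 70/90, or about 78%, which is also defensible if labelled. I would lead with 70 units and 70% of baseline hypersensitivity, noting that treated rats remain about 20 units above unstressed ones.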